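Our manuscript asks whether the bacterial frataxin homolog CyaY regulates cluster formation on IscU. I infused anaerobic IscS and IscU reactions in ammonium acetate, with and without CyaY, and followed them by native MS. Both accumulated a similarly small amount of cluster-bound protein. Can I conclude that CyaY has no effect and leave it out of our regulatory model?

You cannot conclude that yet. Acetate inhibits IscS-driven assembly, so an already suppressed control could conceal regulation. Repeat both reactions anaerobically in 200 mM ammonium formate, pH 8.0.

Since formate is itself somewhat inhibitory, first monitor both at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Take the ratio of the controls' initial slopes to estimate the buffer's effect, and check that CyaY behaves alike in both buffers. Then collect MS time courses, confirm that they follow the optical ones, and base your model on that comparison.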